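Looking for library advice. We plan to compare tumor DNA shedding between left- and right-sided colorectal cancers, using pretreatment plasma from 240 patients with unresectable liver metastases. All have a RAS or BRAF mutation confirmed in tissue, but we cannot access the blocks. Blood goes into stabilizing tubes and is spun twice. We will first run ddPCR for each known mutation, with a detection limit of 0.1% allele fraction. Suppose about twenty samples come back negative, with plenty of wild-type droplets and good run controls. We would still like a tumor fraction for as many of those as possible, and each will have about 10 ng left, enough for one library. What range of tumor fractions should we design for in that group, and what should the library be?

Patients with untreated, unresectable liver metastases usually shed a lot of tumor DNA, often several percent to tens of percent of the total in plasma. A negative result at 0.1% is therefore surprising, and it matters how a sample ends up in that group.

If the mutation is clonal and heterozygous, a negative implies a tumor fraction below roughly 0.2%. Some patients will probably be such low shedders. But ddPCR measures only one allele. The shedding metastases could lack a mutation that was subclonal in the biopsy, they could come from another primary, or the recorded variant could be wrong. These events are uncommon across 240 patients, but selecting twenty negatives concentrates them, and those samples could contain abundant tumor DNA.

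Failed amplification is unlikely given your wild-type droplets and controls. Heavy dilution by leukocyte DNA is also unlikely with stabilizing tubes and two spins. So I would expect a mixture of low shedders and mismatched markers, which you cannot separate beforehand without the blocks.

Ten nanograms is about 3,000 haploid genomes before library losses. Sequencing the same hotspot more deeply adds little, and a broader mutation panel offers only a few variants per patient. Shallow whole-genome sequencing would measure the high samples but miss those below about 3%. Methylation can cover both ends, because it pools evidence across hundreds of regions without needing the tumor's genotype.

I would design for roughly 0.05% to 50% and make one targeted enzymatic methylation library, with molecular identifiers and a colorectal panel that includes markers independent of the methylator phenotype, which favors right-sided tumors. First, calibrate it at 10 ng using ddPCR-positive samples from both sides diluted into healthy plasma DNA, including blanks, and report anything below the resulting floor as an upper bound. I am fairly confident in this choice, but much less sure how many of your twenty will prove high.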